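A sheltered substance can escape detection by a method developed on exposed material. Curli, a bacterial fibre, is detected by breaking it into subunits with formic acid. One treatment usually suffices for cultures, but gut samples can appear negative unless treated repeatedly, possibly because tissue debris protects the fibres. The exposure that a reagent needs thus depends on its target's surroundings.

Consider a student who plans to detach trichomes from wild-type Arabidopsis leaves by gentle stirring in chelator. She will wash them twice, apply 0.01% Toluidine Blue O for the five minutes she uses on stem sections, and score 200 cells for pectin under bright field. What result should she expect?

Her sections, like the cultures, are the accessible material. Her trichomes resemble the gut samples, with unbroken walls probably slowing the reagent. She should expect most to be clear or faint, and could wrongly record them as depleted of pectin.

Repeated treatments are unnecessary here, because one longer incubation works. Whereas trichomes vortexed with beads mostly stain within five minutes, stirred ones should have about an hour in the dark. She should compare aliquots at 5, 30, 60 and 120 minutes, adopt a time at which the pinkish purple fraction has stopped rising, and consider depletion only if prolonged staining and Ruthenium Red both give weak colour.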